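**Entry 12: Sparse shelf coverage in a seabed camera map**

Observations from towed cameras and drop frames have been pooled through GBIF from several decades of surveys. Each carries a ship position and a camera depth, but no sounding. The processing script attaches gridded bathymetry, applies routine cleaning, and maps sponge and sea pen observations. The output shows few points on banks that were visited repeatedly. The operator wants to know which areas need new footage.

**Likely cause:** The script may drop observations deeper than their grid cell. In pooled shelf data, this can remove around half of the records with depths and leave very few labelled benthic. A camera near the bottom has little margin for position or grid error, although that explanation is untested.

**Remedy:**

1. Restore the dropped rows.
2. Remove those claiming more than 500 m from inside the shallower-than-500 m zone. Log this loss separately, as it should be a fraction of a percent. It cannot reveal errors within a zone.
3. Subtract cell depth from camera depth, both positive downward. Using stated depth accuracy as a tolerance, label differences within it benthic and more negative ones planktonic.
4. Flag larger positive differences, count them, and retain them without a habitat label.

**Confirmation:** Not every archive behaves this way, so tabulate your flags by survey and station at several tolerances. Small offsets suggest grid resolution, while large or constant ones suggest metadata faults. Overlay the flagged sponges on the empty banks before scheduling new footage.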